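The protein DYNLL1 recognises a three-residue anchor in its partners, but grips about eight residues. I've been reading how alanines placed nearby to remove phosphorylation sites can weaken that grip, probably by changing the flanking contacts. The missing phosphate then gets blamed for the whole defect.

My other reading was on Rev, an RNA-export protein from a horse virus. A mutation used to stop its self-association also disturbs its nuclear localization, so even RNAs that tolerate poor self-association go unexported. In both cases, the altered residues had a second job.

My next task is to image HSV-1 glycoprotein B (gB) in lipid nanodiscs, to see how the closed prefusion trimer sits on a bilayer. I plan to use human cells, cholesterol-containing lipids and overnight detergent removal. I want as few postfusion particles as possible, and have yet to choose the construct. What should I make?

Any residue I change to exclude one conformation might also be serving the one I want. The usual central-helix proline, H516P, would be my version of the alanines or the Rev mutation, and the closed state would be my lost grip or localization. In detergent, H516P traps open, primed gB, probably because closed and postfusion gB both need that helix straight. I suspect that nanodiscs won't rescue it, and I could end up describing an intermediate as the resting trimer.

I'll start with wild-type residues 31–904 in DDM/CHS at pH 8, where about four-fifths is closed. Since that may not survive reconstitution, I'll classify particles before and after, looking for straight helices and a sealed apex. If too few remain, I'll use S392C/A527C without proline. That disulfide gives uniform closure in detergent, and I'll check that it does so in discs.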